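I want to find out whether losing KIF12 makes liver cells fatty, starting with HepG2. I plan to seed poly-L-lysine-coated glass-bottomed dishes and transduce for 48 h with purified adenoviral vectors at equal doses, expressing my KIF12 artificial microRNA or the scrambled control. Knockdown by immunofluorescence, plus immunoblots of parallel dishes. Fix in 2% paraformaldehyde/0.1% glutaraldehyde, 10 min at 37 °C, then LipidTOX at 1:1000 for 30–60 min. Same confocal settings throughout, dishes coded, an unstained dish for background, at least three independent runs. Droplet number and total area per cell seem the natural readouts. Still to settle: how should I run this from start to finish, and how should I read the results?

I'd first compare the clocks. Adenoviral expression takes roughly 12–24 hours to build, leaving about a day or more for KIF12 to disappear. If its half-life were 12–24 hours, perhaps 15–50% would remain at 48 hours. Droplets can accumulate within hours, so the timing is reasonable, although weak depletion would send me to 72 hours. HepG2 doubles in roughly one to two days, so I'd seed sparsely enough to avoid piled-up cells and exhausted medium.

Could the microRNA silence something else? The scramble controls for viral load and competition for RNA processing, but has a different seed sequence. Seed-mediated repression is usually modest, roughly tens of percent, and would have to shift lipid metabolism enough to mimic the phenotype. That is less likely for a large effect tracking KIF12 depletion, but I'd confirm a positive result with a second sequence or a resistant KIF12 rescue.

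In practice, I'd seed at about 30% confluence, transduce the next day at a dose that reaches most cells without rounding them, and keep serum and feeding identical. I'd include untransduced cells and an overnight positive control of about 200 µM albumin-bound oleate. At 48 hours I'd harvest the blot dishes, fix the others as planned, quench with glycine, wash, and apply LipidTOX and a nuclear stain for one consistent time. I'd keep detergent for the separate immunofluorescence dishes, since it can disturb droplets. Then I'd collect unsaturated z-stacks promptly, covering about 100 cells per condition per run, and apply one segmentation threshold.

I'd make total droplet area per cell primary, with number and cell size secondary, because merging droplets can lower counts while fat increases. Comparing run means, a consistent rise with good knockdown, reversed by rescue, would show that KIF12 loss promotes neutral lipid storage in HepG2. No rise, despite good depletion and an oleate response, would argue against a substantial effect under these conditions.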